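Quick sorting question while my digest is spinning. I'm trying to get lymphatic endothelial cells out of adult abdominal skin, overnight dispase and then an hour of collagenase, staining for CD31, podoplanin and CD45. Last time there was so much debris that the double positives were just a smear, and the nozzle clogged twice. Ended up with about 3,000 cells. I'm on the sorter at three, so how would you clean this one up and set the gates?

Add DNase now and a viability dye before sorting, since dead cells and free DNA are the likeliest causes of the smear and clogs. Use DNase I at 100 µg/mL for 10 to 15 minutes at room temperature, with calcium and magnesium and no EDTA.

Remove any floating fat, strain through 70 µm without forcing tissue through, and wash at 300 g for five minutes. Fc block, stain for 25 minutes on ice, wash, and resuspend in PBS with 2% serum and 2 mM EDTA. Add DAPI and filter through 40 µm at the sorter. Use a 100 µm nozzle at about 20 psi and a few thousand events per second, moving to 130 µm if it clogs.

Gate generously on scatter, then take singlets, DAPI-negative cells and CD45-negative cells. Plot CD31 against podoplanin and collect the double positives, using a podoplanin fluorescence-minus-one control if you can spare cells. Lymphatics can be dimmer for CD31 than blood endothelium. If a diagonal smear remains, exclude events that are bright in an empty channel, as these are autofluorescent.

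Collect into complete medium and plate a few thousand cells in one fibronectin-coated well of a 96-well plate. If there is still no distinct population, culture the remaining digest for five to seven days and sort then.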